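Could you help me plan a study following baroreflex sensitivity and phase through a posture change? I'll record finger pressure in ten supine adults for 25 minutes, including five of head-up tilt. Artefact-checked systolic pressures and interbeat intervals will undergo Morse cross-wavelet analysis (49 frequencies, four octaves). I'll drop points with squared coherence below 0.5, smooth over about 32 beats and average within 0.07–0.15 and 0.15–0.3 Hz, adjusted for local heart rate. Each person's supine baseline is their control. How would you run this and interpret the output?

Your main analytical concern is whether the processing could create or hide a posture effect. Smoothing over 32 beats blurs roughly half a minute, and the wavelet adds some tens of seconds in the lower band. That obscures the onset but leaves several usable minutes of tilt. The coherence threshold favours well-coupled periods, yet is unlikely to mimic the substantial gain change expected. Calculate coherence from smoothed spectra, and report the fraction retained in each posture.

Breathing matters more for interpretation, since it drives both signals in the upper band, partly outside the baroreflex. Record respiration and make the lower band primary. Hand movement could also add a hydrostatic pressure step, which supporting the finger at heart level prevents.

I would run your plan with ten minutes supine, five at 60–70 degrees and ten of recovery, after a settling period, and end the tilt for presyncope. Plot gain in ms/mmHg and phase throughout, then compare each person's baseline with the settled part of tilt, excluding about the first minute and last half minute. Average phase circularly and state the sign convention.

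Expect sensitivity to fall, roughly by a third to a half and often more in the upper band, then recover when supine, consistent with vagal withdrawal. In the lower band, pressure should lead interval by roughly one to two seconds, possibly longer during tilt, while upper-band phase should be near zero supine. Read these as changes in cardiac baroreflex gain and timing, remembering that closed-loop phase is not a pure reflex latency.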